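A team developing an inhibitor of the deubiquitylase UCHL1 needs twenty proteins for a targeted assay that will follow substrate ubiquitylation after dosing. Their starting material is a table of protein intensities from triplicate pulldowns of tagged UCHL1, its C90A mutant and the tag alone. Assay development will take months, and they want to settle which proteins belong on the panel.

The panel can only report on substrates that survive selection. Pulldown signal is roughly background plus a term proportional to available bait. If free ubiquitin occupies C90A, that term shrinks, so a real substrate can fall to background while remaining visible with wild type. Requiring mutant enrichment would exclude it.

Therefore, test each bait against the tag (twofold, 5% false discovery rate) and pool the hits, including wild-type-only binders. Because such blockage is inferred from limited evidence, blot the pulldowns for free ubiquitin. Verify deubiquitylation before committing proteins to the panel.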